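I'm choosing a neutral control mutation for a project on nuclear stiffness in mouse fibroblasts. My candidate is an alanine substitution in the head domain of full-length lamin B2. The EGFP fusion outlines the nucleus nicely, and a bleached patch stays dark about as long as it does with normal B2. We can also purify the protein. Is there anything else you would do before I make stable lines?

Yes, I would see how it behaves without its membrane anchor. Farnesylation can keep a lamin at the nuclear edge and restrict its movement despite poor polymerization, so the dark patch does not independently confirm the outline.

1. Block farnesylation in both normal B2 and your candidate with a cysteine-to-serine change in the CaaX motif. This step matters most.
2. Express all four proteins at comparable levels in your fibroblasts. Compare only proteins with the same tail, because anchor loss alone reduces rim signal.
3. Record their distribution at 24 and 48 hours, and bleach each compartment separately. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach).
4. Leave purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with those of normal B2 and a known nonpolymerizing mutant, remembering that aggregates also pellet.

Adopt the control only if it matches normal B2 in both backgrounds and in the spin. My concern rests on limited fly evidence, but two extra plasmids will let you test it in mouse.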